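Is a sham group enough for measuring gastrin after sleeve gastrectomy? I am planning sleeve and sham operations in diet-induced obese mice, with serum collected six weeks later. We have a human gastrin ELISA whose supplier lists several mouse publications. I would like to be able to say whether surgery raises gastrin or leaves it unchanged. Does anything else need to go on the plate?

To claim "unchanged", you need a pair of groups that you already know differ. Shams cannot reveal whether the kit would miss a rise, and the supplier's list does not settle it. There is a report of a human gastrin ELISA, previously used in mice, failing to distinguish high-gastrin animals from controls. Yours may be fine, but find out.

Get serum from about four Kcnq1 knockouts, which make no gastric acid and have elevated fasting gastrin, plus four age-matched controls. Have it collected exactly like your sleeve and sham serum. For example, fast overnight, ice the blood immediately, spin cold and freeze aliquots at −80 °C straight away. Run everything together, including serial twofold dilutions of one knockout serum down to normal levels.

If the knockouts stand out by about the expected margin and each dilution is distinguishable, stay with your ELISA. If not, leave "unchanged" out of the manuscript and measure the spare aliquots with a mouse-validated method, such as a radioimmunoassay at a lab equipped for isotopes.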